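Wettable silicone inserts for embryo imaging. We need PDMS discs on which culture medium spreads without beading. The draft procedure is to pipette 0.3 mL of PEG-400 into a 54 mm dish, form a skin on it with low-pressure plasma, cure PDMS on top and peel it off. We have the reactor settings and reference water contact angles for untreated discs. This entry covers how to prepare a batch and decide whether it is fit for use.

That 0.3 mL lies on a floor of 22.9 cm², so it is about 130 μm deep. Although plasma acts only at the surface, transfer requires a depth of 20–30 μm. The skin wrinkles, and its troughs probably need to rest on the floor to carry the PDMS. Above roughly 50 μm, expect hydrophobic discs. Replace the pipetting as follows.

1. Treat the empty dish with Ar/O2 plasma so that PEG wets it, and record its weight for step 4.
2. Add about 2.3 g of PEG, because an excess ensures complete coverage.
3. Drain under vacuum for 60 minutes, with the opening facing downward at about 35°. This both thins and degasses the liquid.
4. Reweigh, because coverage alone says little about depth. Depth in micrometres is 10,000 × m/(1.123 × 22.9), where m is grams of PEG remaining. **Accept 50–78 mg**, and adjust the draining time otherwise. PEG on the walls makes the estimate high.
5. Apply argon plasma, about 200 nm of ethylene plasma polymer, and argon again. Thinner deposits wet less well, and Ar/O2 alone leaves patches.
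6. Cast only on a matte, closed skin. A clear or partly cloudy surface means that the next dish needs longer draining.
7. Cure, peel, rinse and measure water angles at several spots to catch uneven transfer. Aim for 0–20°, and confirm PEG by its infrared bands near 2860 and 3100–3650 cm⁻¹. At around 115°, investigate depth before altering the reactor.
8. Use the discs promptly. Strong wetting lasts at least a week, but angles rise to 50–70° over months.

Floor support is inferred, and the depth window rests on limited evidence. If you change the liquid or coating, test several depths, beginning below half the wrinkle height.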